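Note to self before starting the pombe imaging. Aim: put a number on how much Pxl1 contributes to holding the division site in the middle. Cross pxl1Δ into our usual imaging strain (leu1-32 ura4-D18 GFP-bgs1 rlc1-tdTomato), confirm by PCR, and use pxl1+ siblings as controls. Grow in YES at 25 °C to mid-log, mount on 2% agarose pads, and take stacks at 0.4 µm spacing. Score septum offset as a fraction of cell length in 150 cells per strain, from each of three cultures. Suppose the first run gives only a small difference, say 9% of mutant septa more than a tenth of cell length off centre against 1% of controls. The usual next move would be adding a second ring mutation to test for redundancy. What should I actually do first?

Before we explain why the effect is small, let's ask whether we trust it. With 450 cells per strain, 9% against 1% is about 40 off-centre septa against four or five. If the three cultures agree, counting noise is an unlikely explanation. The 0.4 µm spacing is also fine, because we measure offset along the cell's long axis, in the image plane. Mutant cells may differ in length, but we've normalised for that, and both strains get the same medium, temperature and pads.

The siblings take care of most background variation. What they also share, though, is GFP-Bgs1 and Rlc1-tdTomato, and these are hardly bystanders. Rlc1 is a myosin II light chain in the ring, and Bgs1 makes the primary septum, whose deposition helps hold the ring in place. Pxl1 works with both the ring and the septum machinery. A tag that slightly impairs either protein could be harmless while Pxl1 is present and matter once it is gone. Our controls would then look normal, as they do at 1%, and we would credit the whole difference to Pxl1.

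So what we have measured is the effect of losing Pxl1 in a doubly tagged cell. Subtracting the control removes a tag's effect only if that effect is the same in both strains. We've seen how harm could escape that subtraction, and the same holds for a benefit. With just 1% of control septa off centre, there is almost nothing for a helpful tag to correct, while the mutant has plenty of room to improve. Normal-looking controls therefore leave even the sign of any bias unknown.

No further thought about these numbers will supply it. Experimental results, though still sparse, indicate that GFP-Bgs1 partially rescues pxl1Δ, so that rings slide less than they do with native Bgs1. We should expect our 9% to understate the defect, although we need to measure by how much in our own strains.

Happily, Calcofluor shows the septum without either tag, and the cross may already have given us untagged segregants. First, we should stain untagged pxl1Δ and pxl1+ siblings alongside the tagged pair, and score 150 cells per strain from each of three cultures under the same conditions. Comparing the deletion's effect in the two backgrounds will reveal the bias. We'll report the untagged value as Pxl1's contribution, and only then decide whether there is a weak phenotype for redundancy to explain.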